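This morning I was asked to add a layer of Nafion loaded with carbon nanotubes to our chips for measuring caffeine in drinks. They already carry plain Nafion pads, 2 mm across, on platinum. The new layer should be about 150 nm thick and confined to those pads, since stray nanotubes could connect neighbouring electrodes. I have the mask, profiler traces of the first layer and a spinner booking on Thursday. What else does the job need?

Above all, I need deep resist openings, so I am specifying 15–20 µm. Ten times the dry layer would be just 1.5 µm, whereas 150 nm divided by a solids volume fraction of roughly 0.003 means about 50 µm of liquid. Tall walls should split that into separate pools before it sets. Short ones risk a connected film that rips during liftoff.

My nanotubes will go into 5% Nafion diluted with five parts isopropanol per part of stock. After patterning AZ 4620, I will coat at 750–1000 rpm for 3–10 seconds and cure by convection for 20 minutes at 120 °C.

I will sacrifice one chip to find a stripping solvent, duration and agitation that spare both layers. Subtracting my earlier traces will give the added thickness and expose rims, and I can alter speed or dilution from there. I will also count detached and linked pads, cutting the deposit if any link up. That check matters because this process comes from one laboratory, with no established minimum resist height.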